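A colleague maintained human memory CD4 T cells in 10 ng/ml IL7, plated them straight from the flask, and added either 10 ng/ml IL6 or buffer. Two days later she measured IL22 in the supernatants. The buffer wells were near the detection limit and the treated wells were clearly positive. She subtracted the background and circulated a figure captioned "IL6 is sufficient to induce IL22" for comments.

Rerun the experiment with the IL7 washed away, restoring it to only half the wells. Every positive well in this figure received two cytokines. The low background shows that IL7 does little alone, but cannot show whether it strengthened IL6. Such synergy occurs in a mouse lymphoma line and remains to be checked in these cells.

In each half, test 0, 1, 10 and 50 ng/ml IL6 prepared in IL7-free medium, alongside a positive control such as CD3/CD28 stimulation. Measure IL22 and viable cell number in every well. At each dose, let A be IL6 alone minus buffer, and B be the combination minus IL7 alone. The caption makes a claim about A, whereas the figure shows B. If B exceeds A across donors, the cytokines act more than additively.

Recalculate per viable cell and inspect the positive controls, because starvation can imitate synergy. If two days without IL7 is too harsh, try one, accepting that an early negative is inconclusive. Meanwhile, the caption should read "IL6 induces IL22 in the presence of IL7."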